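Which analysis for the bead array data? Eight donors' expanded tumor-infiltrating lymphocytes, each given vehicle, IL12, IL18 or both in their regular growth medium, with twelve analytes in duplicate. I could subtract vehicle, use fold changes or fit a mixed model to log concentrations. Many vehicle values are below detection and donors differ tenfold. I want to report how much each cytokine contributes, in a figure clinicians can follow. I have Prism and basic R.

Use the mixed model on log concentrations. Fold changes are unreliable with undetectable vehicle values, and subtraction leaves the tenfold donor spread.

Average duplicates, then fit each analyte in R with lmer(log10(conc) ~ IL12 * IL18 + (1|donor)). Use emmeans to estimate each cytokine's effect alone and on top of the other, with false discovery correction across analytes. Where nondetects are common, use a left-censored model (survreg, with donor as a factor). If vehicle is almost entirely undetectable, compare only the three stimulated conditions and skip the interaction.

In Prism, plot the four conditions on a log axis, with one line per donor and the detection limit marked. Label key panels "adding IL18 to IL12 raised secretion X-fold", with confidence intervals. Avoid percentage contributions, because synergy can't be uniquely divided between cytokines.

If your medium contains IL2 or another growth cytokine, report effects as measured in its presence, since subtracting vehicle won't remove any synergy with it. Claiming independence would take washed cells tested with and without it.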